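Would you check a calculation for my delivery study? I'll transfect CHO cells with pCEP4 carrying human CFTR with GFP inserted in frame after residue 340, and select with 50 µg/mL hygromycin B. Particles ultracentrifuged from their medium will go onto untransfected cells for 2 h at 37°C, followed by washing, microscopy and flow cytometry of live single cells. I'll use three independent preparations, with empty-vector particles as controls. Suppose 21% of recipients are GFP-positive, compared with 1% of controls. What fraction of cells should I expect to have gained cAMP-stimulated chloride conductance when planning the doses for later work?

Subtracting 1% from 21% gives us about 20% of cells with added fluorescence. To turn that into conductance, we need each green cell to carry working channels in its plasma membrane, so let's follow the materials.

First we draw where the GFP sits. Residue 340 lies within CFTR's sixth transmembrane helix, which spans roughly residues 330 to 350 and lines the pore. Its neighbours T338 and S341 help form the narrow region that selects anions. We are inserting about 240 amino acids into that helix, within the membrane. Terminal GFP tags are often tolerated, but this insertion should disrupt helix insertion, folding and trafficking, and any protein reaching the surface would have a broken pore. GFP can still fold and glow when its partner is defective, and the defect would affect every copy.

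Next we look at the spin and wash. Ultracentrifugation collects debris and aggregates alongside vesicles, so misfolded protein can reach our pellet. After two hours, particles may be stuck to cells or sitting in endosomes, and both would pass a live single-cell gate. Empty-vector particles cannot reveal this because they are not fluorescent. This could account for much of our 20%.

Finally, 50 µg/mL hygromycin is low for CHO cells, which commonly need a few hundred. Surviving non-expressers could dilute the cargo and shift the dose between batches, but stronger selection would not repair the channel.

We should therefore expect essentially no cells to gain cAMP-stimulated chloride conductance from this construct, and raising the dose will not help. We should move GFP to the N-terminus and confirm a forskolin-stimulated, CFTRinh-172-sensitive current in the donor cells. Then we can repeat the transfer and set doses from patch clamp or a single-cell halide flux assay in recipients. The present 20% estimates only particle binding or uptake.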